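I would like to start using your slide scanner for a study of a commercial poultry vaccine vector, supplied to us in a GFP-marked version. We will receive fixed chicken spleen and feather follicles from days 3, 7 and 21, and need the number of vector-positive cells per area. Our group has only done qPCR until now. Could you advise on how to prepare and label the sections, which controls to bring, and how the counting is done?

I'd use chromogenic antibody staining and brightfield scanning, because fixation weakens GFP and both feather keratin and chicken red cells autofluoresce. Define positive cells by staining for a vector protein, whether or not they show GFP. The vector may stop expressing GFP, and viral protein can outlast it, so requiring GFP could undercount days 7 and 21. That may not happen with your vector, so compare with anti-GFP on adjacent sections at each time point.

Ask for about 24 hours in 10% neutral buffered formalin, then transfer to 70% ethanol, with follicles left in the skin. Cut 4 µm paraffin sections onto charged slides at three separated levels. Start with citrate retrieval at pH 6, peroxidase blocking, DAB and light haematoxylin. Choose a red chromogen for pigmented birds.

Bring unvaccinated tissue for each age, a known positive such as an identically fixed infected cell pellet, and slides without primary antibody. Pilot a few before staining the study, then mix time points within batches.

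Scanning at 20x is usually enough. In QuPath, you outline spleen or follicle epithelium, exclude folds, set thresholds on controls and check automated detection against blinded manual counts. Report positive cells per mm², treating each bird as one replicate.

If the vector is turkey herpesvirus, latent cells may make little protein, so RNA in situ hybridisation for a latency transcript is the fallback. Request matching frozen tissue now, as your qPCR will make a valuable cross-check.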